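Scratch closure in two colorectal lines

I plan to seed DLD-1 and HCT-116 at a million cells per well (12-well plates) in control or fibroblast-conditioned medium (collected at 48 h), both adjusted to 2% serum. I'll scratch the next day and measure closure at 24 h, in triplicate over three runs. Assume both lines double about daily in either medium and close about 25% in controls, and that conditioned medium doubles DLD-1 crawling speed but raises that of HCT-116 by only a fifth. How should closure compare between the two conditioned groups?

I'll start with the simple arithmetic. If closure follows crawling speed, doubling it takes DLD-1 from 25% to about 50%, while a one-fifth increase takes HCT-116 to about 30%. Neither gap closes completely, so there is no ceiling to hide the difference.

My first worry would be that conditioned medium speeds division and fills the scratch with extra cells. Here, though, both lines double about daily in either medium, so there is no extra division to mistake for movement. Ordinary division could still supply some of the baseline closure and dilute the effect. If crawling accounted for only half of it, I would get roughly 38% for DLD-1 and 28% for HCT-116. To erase the difference, crawling would have to contribute almost nothing. That seems unlikely over 24 hours, when the gap is mainly covered by edge cells spreading and advancing while division replenishes the sheet behind them.

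I also wonder about density. A million cells on roughly 3.8 square centimetres, doubling by the next day, gives around half a million per square centimetre. That is a thoroughly confluent layer for these small cells, which is what I want for scratching. Crowding could make the edges lift if they are handled roughly, but that would be visible at once, and each line has the same density in both media. With serum also matched, I see no reason for it to distort the comparison much.

I would therefore expect conditioned DLD-1 to close clearly more than conditioned HCT-116, at roughly 50% versus 30% after 24 hours. Those are gains of about 25 and 5 percentage points over their controls, and both may be somewhat smaller to the extent that division contributes. The DLD-1 response should be obvious, while the HCT-116 response may be hard to distinguish from its control.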